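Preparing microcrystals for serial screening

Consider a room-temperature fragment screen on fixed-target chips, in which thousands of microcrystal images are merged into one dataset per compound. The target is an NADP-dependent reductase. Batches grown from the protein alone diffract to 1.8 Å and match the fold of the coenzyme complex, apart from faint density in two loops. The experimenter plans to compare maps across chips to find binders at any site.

Grow these batches with saturating NADP unless its pocket is the target. PanDDA detects departures from average density, and loops lacking their cofactor can vary between chips, swamping real hits with false events despite good resolution. Merging within a chip does not remove those differences. Choose free cofactor L so that L/(L + Kd) exceeds 0.95, maintain it during soaking, and omit substrates and inhibitors. Little is lost, since cofactor-pocket ligands tend to be unselective. Evidence across enzymes is thin, so first check about 40 solvent-only datasets for recurring loop events.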